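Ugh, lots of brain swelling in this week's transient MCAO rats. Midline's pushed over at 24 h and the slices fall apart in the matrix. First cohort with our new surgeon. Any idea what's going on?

Most likely the new surgeon is producing bigger infarcts. Swelling tracks infarct size, and badly infarcted tissue crumbles at 24 hours. I'd check these in order:

1. Ischemia may be longer or reperfusion incomplete. Time occlusion from filament seating, confirm reflow by Doppler, and check that the common carotid is handled as before, since leaving it tied reduces reflow.
2. The filament may be too deep or too large. Blood around the circle of Willis means perforation, while hypothalamic or midbrain damage suggests extra branches were blocked. Match the filament to body weight, mark it at 18 to 20 mm from the bifurcation, and stop at slight resistance.
3. The rats may be overheating or poorly ventilated during slower surgery. Hold them at 37°C with feedback control, check temperature during recovery, and compare anesthetic times.

The quickest check is to inspect the skull base and compare edema-corrected infarct volumes with your previous cohort. Then have an experienced surgeon watch three or four operations. If technique looks sound, shorten occlusion by 15 to 30 minutes in a pilot.

For slicing, chill the brain at minus 20°C for 10 to 15 minutes, use a cold matrix and fresh blades, and insert every blade before lifting any 2 mm slices.

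Check the remaining rats more often today, as this much swelling can kill by 48 hours.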